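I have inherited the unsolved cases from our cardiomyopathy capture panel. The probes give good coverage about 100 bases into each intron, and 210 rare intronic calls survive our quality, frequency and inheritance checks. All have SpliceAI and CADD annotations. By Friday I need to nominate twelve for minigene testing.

My first thought is to take the twelve best scores. But these flanks contain most of the genes' branchpoints, and a damaging change there can get a middling SpliceAI score or zero. Relaxing the threshold would still lose some. CADD is no safety net, since working branchpoints can be poorly conserved.

I need a second selection based on location. I'll run all 210 calls through BPHunter, keeping substitutions and deletions that touch a branchpoint or the two bases upstream and score at least 3 out of 10. Whole-motif deletions and changes at the branchpoint or −2 go first, particularly where the intron has no other branchpoint.

That overlap would miss variants creating an acceptor dinucleotide between the branchpoint and the natural acceptor, so I'll search for those separately and keep even weak ones.

Both groups get constructs alongside the ordinary SpliceAI hits, with segregation and phenotype deciding the split. I must not sort the final sheet by SpliceAI, which would bury them again. Many will probably splice normally, so I'll present them only as candidates.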